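In workers who inhale coarse, insoluble thorium-bearing dust, bioassay can imply intakes several times those assigned from job-group air sampling, so relying on air records alone may understate dose. Among heavily exposed workers with detectable results, the gap can average three- to fourfold, assuming nose breathing of 10 µm dust.

Samplers that miss coarse dust, alpha absorption in loaded filters and unrepresentative group averages may explain it. Alternatively, the model may underestimate how much dust reaches the deep lung. Assuming finer dust or mouth breathing shrinks or nearly closes the intake gap, but raises the dose per becquerel, leaving bioassay doses above those originally recorded.

Use arithmetic group means, because geometric means understate cumulative intake. Group averages misrepresent unusual individuals, so review groups whose geometric standard deviation reaches 2.5 and sample highly exposed workers repeatedly. A workable self-absorption correction is percentage loss = 30.3L − 4.90L² + 0.283L³, where L is filter dust loading in mg/cm². Filters analysed by digestion and mass spectrometry don't need it. Check whether your sampler and breathing rates suit the job. If not, first try a sampler that follows the inhalable convention for coarse dust, and rates of 1.2 m³/h for light work or 1.7 for heavy work.

Cross-check highly exposed workers by bioassay. Divide background-corrected 24-hour urinary excretion or lung burden by the ICRP model prediction for 1 Bq/day over their exposure period, giving intake in Bq/day. For coarse dust and heavy work, start with Type S (slow) absorption, a 10 µm activity median aerodynamic diameter, nose breathing and 1.7 m³/h, then vary size (5 and 15 µm), breathing mode and dissolution rate. Slower dissolution raises urine-based dose especially. The comparison reveals discrepancies without settling which estimate is right. It is also costly, and exhaled-thoron tests can miss lung burdens below about 10 Bq.

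The gap is known from historical Western Australian mineral sands work. Lower exposures or effective respirators could change the picture, so don't import the ratio as a correction factor. In similar operations, make the cheap air-sampling corrections by default, without assuming that they close the gap.

To check, predict urinary thorium from corrected air records. If detection is feasible, measure two or three 24-hour urines by ICP-MS from about five highly exposed workers and unexposed controls. If estimates roughly agree, recheck occasionally. If bioassay is consistently higher, tighten dust controls and investigate samplers and particle size. If lower, examine respirator use and solubility before reducing doses.

Corrected air sampling alone is right when doses would stay far below action levels despite a severalfold error. When they approach several mSv a year and the signal should be detectable, add bioassay.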